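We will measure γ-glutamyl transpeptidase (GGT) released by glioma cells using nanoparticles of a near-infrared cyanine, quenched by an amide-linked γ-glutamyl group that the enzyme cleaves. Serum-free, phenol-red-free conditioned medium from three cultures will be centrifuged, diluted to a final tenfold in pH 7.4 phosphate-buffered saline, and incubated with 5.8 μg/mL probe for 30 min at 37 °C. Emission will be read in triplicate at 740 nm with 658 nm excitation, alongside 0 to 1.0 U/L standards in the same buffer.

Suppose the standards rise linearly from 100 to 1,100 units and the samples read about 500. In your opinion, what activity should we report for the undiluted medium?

This assay converts enzyme activity into accumulated fluorescence. GGT hydrolyses the amide bond that holds the quenching γ-glutamyl group, and the freed cyanine emits at 740 nm. With the probe concentration, temperature and incubation time fixed, a linear standard curve shows that the signal is proportional to activity across that range. Samples can be read from the curve provided that the enzyme and dye behave similarly in samples and standards.

The point to weigh is that the samples contain 10% conditioned medium, whereas the standards contain only buffer. To change the result appreciably, that medium would have to contribute fluorescence, cleave the probe independently or substantially alter the reaction rate. Ordinary medium components absorb and emit very little at these wavelengths. Omitting serum removes both serum GGT and the bulk albumin that can bind and brighten cyanines, and centrifugation removes cells and debris. The γ-glutamyl amide is stable for 30 minutes at pH 7.4 and resists most ordinary peptidases. Glutamine and other amino acids can act as competing substrates or acceptors, but they do so fairly weakly and are diluted to a few tenths of a millimolar or less. The remaining medium is therefore unlikely to shift the estimate much.

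The standards rise by 1,000 fluorescence units per U/L from a blank of 100. A reading of 500 corresponds to (500 − 100)/1,000, or 0.40 U/L in the assay well, comfortably within the calibrated range. Multiplying by the final tenfold dilution gives 4.0 U/L.

I would report about 4 U/L, equivalent to 4 mU/mL, for the undiluted conditioned medium, in the activity units assigned to your GGT standard. Average the triplicate readings for each culture first, then give the mean and standard deviation of the three cultures.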